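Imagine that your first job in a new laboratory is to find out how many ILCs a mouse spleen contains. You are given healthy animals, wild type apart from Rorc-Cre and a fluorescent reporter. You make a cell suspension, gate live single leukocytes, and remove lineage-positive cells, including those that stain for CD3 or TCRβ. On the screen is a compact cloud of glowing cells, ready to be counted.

Before you count, ask who else glows. The αβ T cells do, because they expressed RORγt in the thymus. They outnumber ILCs enormously, and they can pull CD3 and their receptor off the surface together. If only a sliver of them slips past you, most of that cloud can be T cells. Adding CD90 or CD127 will not help, as both cell types have them.

What gives them away is CD5, which stays high when the receptor goes down. So stain again, with CD5 on a detector of its own, and look at it inside your final gate. Let a fluorescence-minus-one control and that spleen's T cells tell you where to draw the line, and keep what falls below it.

Call the fraction above the line f, and multiply your apparent frequency by one minus f. If f were three quarters, you would have been about to report four times too many ILCs. We have few data on how f varies, so measure it in every animal and tissue, and show your readers the plot.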